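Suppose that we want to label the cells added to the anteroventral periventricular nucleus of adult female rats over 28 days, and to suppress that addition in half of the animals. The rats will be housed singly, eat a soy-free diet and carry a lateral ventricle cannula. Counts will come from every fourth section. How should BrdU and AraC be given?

One pump could supply both drugs, but they would enter at one place and have to act at another. A substance that is removed as it spreads may never reach distant cells. This is probably why ventricular BrdU and AraC appear neither to label nor to reduce new cells in the rat medial amygdala, where BrdU must be given systemically and suppression verified separately.

That failure requires a stretch of tissue to cross. Our nucleus borders the third ventricle, downstream of the cannula, and both drugs are known to work there.

Co-infuse as usual. Fill the minipumps with 4.5 µg/µL BrdU in artificial cerebrospinal fluid, adding 33 µg/µL AraC for the suppressed group. Run them at 0.11 µL/h for 28 days, and compare labeled counts between groups.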